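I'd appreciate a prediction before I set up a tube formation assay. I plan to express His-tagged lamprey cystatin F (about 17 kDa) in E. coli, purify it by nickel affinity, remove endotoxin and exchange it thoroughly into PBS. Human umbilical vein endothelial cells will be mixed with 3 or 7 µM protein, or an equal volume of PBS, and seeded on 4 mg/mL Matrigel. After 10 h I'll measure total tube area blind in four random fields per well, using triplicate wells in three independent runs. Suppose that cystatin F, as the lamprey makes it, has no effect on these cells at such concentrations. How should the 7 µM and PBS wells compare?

At 7 µM, a 17 kDa protein amounts to about 0.12 mg/mL. That is small beside 4 mg/mL Matrigel and any serum protein, and the PBS dilution is matched. Any difference would therefore have to come from something peculiar to the recombinant preparation.

The His-tag is one candidate, since histidine-rich sequences can bind metals and heparan sulphate, and some longer ones are anti-angiogenic. However, six histidines are mostly uncharged at pH 7.4 and bind heparan sulphate weakly. They add about 42 µM histidine residues to medium that typically already contains roughly 100 µM or more of the free amino acid, along with other metal ligands. The tag would need to strip essential metals or block matrix binding substantially, and neither is likely.

Purification could contribute imidazole, nickel or residues from endotoxin removal. Thorough exchange reduces free small molecules by roughly a thousandfold or more. Nickel could travel on the tag, but even one ion per protein gives only 7 µM, well below the hundreds of micromolar usually needed for acute toxicity. Detergent would deserve a check only if Triton X-114 were used to remove endotoxin, because its micelles survive ultrafiltration.

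Bacterial expression also omits glycosylation and may alter disulphide pairing. This could change activity, but a soluble preparation is unlikely to acquire a strong new effect on endothelial cells.

The 7 µM and PBS wells should therefore form similar networks at 10 hours, with total tube area matching within ordinary assay scatter, roughly 10 to 20%, and no consistent trend through 3 µM.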